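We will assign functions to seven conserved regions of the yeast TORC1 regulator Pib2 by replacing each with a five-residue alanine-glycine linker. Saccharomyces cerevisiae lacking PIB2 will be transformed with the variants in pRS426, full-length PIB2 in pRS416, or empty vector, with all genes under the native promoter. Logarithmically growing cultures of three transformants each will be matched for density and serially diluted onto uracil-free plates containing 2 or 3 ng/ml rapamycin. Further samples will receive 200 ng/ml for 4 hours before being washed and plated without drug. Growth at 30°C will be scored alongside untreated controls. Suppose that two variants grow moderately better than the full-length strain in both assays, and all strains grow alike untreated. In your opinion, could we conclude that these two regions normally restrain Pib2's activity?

Both assays use growth as a measure of how well cells sustain or recover TORC1 activity after rapamycin. Pib2 promotes that activity, so the outcome can depend on how much Pib2 is present as well as how active each molecule is. The vectors differ in exactly this respect. pRS416 is centromeric and is kept at roughly one to a few copies per cell, whereas pRS426 is a 2-micron plasmid kept at roughly 20 or more. Using the native promoter in both does not cancel that difference.

A deletion might itself change Pib2's stability, but here there is a more definite reason to expect unequal protein levels. Every variant has many times the gene dosage of the full-length reference. Extra Pib2 would be expected to push towards better growth under rapamycin, which is the direction observed, and a moderate advantage is well within what it could produce. Deleting an entirely neutral region could therefore give this result.

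Agreement between the two assays and among three transformants does not help, because all share the same imbalance. Equal growth without drug is also expected, since Pib2 is not limiting then. Nor do the other five variants settle the matter. They might be partly impaired, with the two best growers simply showing what intact Pib2 does at high copy.

So no, you could not conclude that these regions restrain Pib2. Put the variants and full-length PIB2 in the same vector, preferably pRS416, and repeat both assays. Adding full-length PIB2 in pRS426 is a quick way to see how much of the advantage dosage explains. Compare protein levels by immunoblot, using the same tag throughout. If the two variants still outgrow the full-length strain with matched vectors and similar protein levels, an inhibitory role for those regions would be well supported.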